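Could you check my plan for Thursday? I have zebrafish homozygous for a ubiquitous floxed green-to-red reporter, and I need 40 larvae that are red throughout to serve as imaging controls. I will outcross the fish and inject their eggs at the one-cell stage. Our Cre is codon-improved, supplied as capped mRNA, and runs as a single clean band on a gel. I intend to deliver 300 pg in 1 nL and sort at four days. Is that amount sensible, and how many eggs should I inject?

Your amount is sensible, so go ahead with 300 pg.

Picogram doses are a problem when Cre is injected as TAT-Cre protein. That takes about 1 ng per zygote, probably because the embryo never replaces the protein it was given. Your tube holds mRNA, and each molecule will be translated repeatedly, so you have no reason to raise the dose.

Dilute the RNA to 300 ng/µL in RNase-free water, keep it on ice, and inject 1 nL into the cell. Set aside uninjected and mock-injected siblings so that you can judge the quality of the clutch.

Expect a little over half of the embryos to be healthy and most of those to convert fully, which leaves roughly half usable. Every egg from your cross carries the reporter, so 40 larvae call for about 85 eggs. Inject 110 to leave a margin.

At four days, keep the larvae that are evenly red and have no green left. Look in both channels, because mosaic larvae also show red.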